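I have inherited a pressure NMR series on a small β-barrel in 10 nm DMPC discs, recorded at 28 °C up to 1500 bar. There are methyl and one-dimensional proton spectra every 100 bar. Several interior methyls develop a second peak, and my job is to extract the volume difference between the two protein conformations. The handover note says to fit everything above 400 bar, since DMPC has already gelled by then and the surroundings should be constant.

I cannot trust that fitting window until I know where these loaded discs gel. Lipid alone gives 60 × (28 − 25) = 180 bar, but an embedded barrel can delay gelation by another 600–650 bar. That puts the midpoint near 800 bar, inside the window. A fit across it could credit the protein with the lipids' volume change.

The offset has a narrow basis and could even reverse for another protein, so I will plot this sample's acyl-chain intensity and locate its sigmoidal inflection. I will check that each step had 15 minutes to equilibrate and request an empty-disc series. Warming should raise the inflection pressure, and a low-melting unsaturated analog should abolish it.

Next I will overlay the methyl populations. If the second peaks grow with gelation, I will report a lipid-coupled change. I will fit ln K against pressure, with slope −ΔV/RT, only within one phase and where both peaks are measurable. Even above the transition, simulations suggest two disordered shells around the protein, so I will label that region as having gelled outer lipids.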